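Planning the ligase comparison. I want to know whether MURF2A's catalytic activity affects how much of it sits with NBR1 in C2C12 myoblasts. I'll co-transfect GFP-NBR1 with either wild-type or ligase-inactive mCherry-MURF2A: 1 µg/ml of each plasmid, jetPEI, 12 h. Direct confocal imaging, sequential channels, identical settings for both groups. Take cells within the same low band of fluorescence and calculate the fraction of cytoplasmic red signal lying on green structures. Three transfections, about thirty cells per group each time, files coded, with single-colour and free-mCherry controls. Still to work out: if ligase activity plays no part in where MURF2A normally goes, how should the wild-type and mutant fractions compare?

The measurement divides red signal on green structures by total cytoplasmic red signal, so it reports how MURF2A is distributed. Some overlap will occur by chance, depending on how much cytoplasm the NBR1 structures occupy, and free mCherry gives me that baseline. Sequential acquisition and the single-colour controls take care of bleed-through.

Could the overlap just be both proteins collecting in aggresomes? NBR1 binds ubiquitinated cargo, and an inactive ligase might escape self-ubiquitination and build up. To create a false difference, though, deposits would have to capture a substantial share of one construct in the cells I actually score. Aggresomes are favoured by heavy, prolonged expression or impaired degradation. I am imaging at 12 h, without a proteasome inhibitor, and choosing dim cells within the same fluorescence band, which also removes any abundance advantage for the mutant. Both groups carry the same tags and NBR1 construct, and a large deposit beside the nucleus would be conspicuous in the images. Aggresomes are unlikely to drive this comparison.

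If ligase activity plays no part in localization, the wild-type and mutant fractions should be about equal. Both should exceed free mCherry to a similar extent if MURF2A associates with NBR1 structures, or lie near that baseline if it does not. I'll compare the three paired transfection means, expecting differences scattered around zero with no consistent direction.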